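What must a tadpole do to pass an eye test? It must see a rotating pattern, certainly, but it must also swim after it. Recently fed tadpoles often stay still, probably because they are sated. Score them as failures, and you will record poor vision in animals that see perfectly well.

And what must a gut bacterium do to be counted in a mouse's droppings? It has to come out. Some persist in the intestine through weeks of negative cultures, for reasons nobody has established. The biology differs, but each test quietly demands two things while claiming to measure one.

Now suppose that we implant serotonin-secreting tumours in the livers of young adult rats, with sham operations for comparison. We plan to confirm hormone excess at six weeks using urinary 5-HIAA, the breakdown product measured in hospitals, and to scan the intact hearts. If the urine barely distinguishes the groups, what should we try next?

Ask what serotonin must do to be counted. Being secreted corresponds to seeing the pattern, or living in the gut. Becoming 5-HIAA corresponds to swimming, or being shed. If the surplus leaves by another route, we'll underestimate it, and perhaps raise the tumour burden for nothing.

In mice with such tumours, 5-HIAA can stay close to normal even as the right heart valves remodel, possibly because serotonin is cleared as a glucuronide. Laboratories disagree about this, and in rats it's only a suspicion.

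So before changing the implants, measure serotonin itself. Collect individual 24-hour urines from a pilot group and shams, freeze them promptly, and assay unconjugated serotonin, 5-HIAA and creatinine. If the marker is at fault, ln(serotonin/creatinine) should separate the groups and rise with right valve volume. If it does, adopt it as your primary readout.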